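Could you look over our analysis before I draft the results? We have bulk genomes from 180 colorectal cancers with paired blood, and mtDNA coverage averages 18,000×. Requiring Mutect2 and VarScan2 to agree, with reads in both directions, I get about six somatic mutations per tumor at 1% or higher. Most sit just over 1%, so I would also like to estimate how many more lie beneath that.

Please hold off on extrapolating, because six may already be several times too high. Depth shrinks sampling noise but leaves reproducible errors, which your callers share and which can pass both the strand and blood filters. Settle the cutoff first.

1. Make a trusted set from calls shared by both programs, above 5% in tumor and below 1% in blood, with at least two reads per strand. Drop positions 513–525 and 3105–3109.
2. Plot it by strand and trinucleotide context. Expect mainly heavy-strand C>T and light-strand T>C. Keep the control region apart, as its bias reverses.
3. Repeat for 1–2%, 2–3% and 3–5%. This is the deciding comparison. Growing T>G and shrinking strand bias indicate artifacts, even when oxidative C>A looks normal.
4. Publish the burden above 5% unless each bin you add looks like the trusted set. Describe abnormal bins as unresolved.

Support for 5% is limited, and your plots may justify less. It also discards real mutations, so do not conclude that low-level ones are rare.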